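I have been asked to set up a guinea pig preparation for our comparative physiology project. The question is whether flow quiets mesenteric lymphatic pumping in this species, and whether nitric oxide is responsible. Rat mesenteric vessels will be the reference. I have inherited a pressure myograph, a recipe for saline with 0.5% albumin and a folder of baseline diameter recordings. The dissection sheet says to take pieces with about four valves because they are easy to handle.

The four valves worry me most. Healthy rat mesenteric segments with three or four valves rarely respond at gradients up to 4 cmH₂O in that saline, so my reference would probably be blank. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), with μ the viscosity and D the internal diameter. Extra length means less shear, and presumably less nitric oxide. That explanation is inferred and the evidence is thin. I cannot assume any of it holds in guinea pigs, so I will pilot both species.

My default will be two-valve pieces, most of which should respond in the rat, with frequency roughly halving. Wherever I need length, I will put 1 mM L-arginine in the albumin saline filling the tubing, pipettes and lumen. Most long rat segments then lose both frequency and amplitude, though I must label that an enhanced response.

I need resistance-matched pipettes with tips about 100 µm in outer diameter. Each vessel gets 45–60 minutes at 3 cmH₂O and 37°C, and albumin-free superfusate while I record. I will run inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, two minutes apiece, then go back to 3/3. I will keep only vessels that regain at least 75% of baseline amplitude within ten minutes.

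The mechanism needs its own vessels. Arginine competes with L-NAME, so a response surviving both would not rule out nitric oxide. I will test unsupplemented two-valve pieces before and after 20–30 minutes of 100 µM L-NAME in the bath. I won't go to 1 mM, which weakens contractions by itself.

If a vessel ignores flow, I will try 1–10 µM acetylcholine without L-NAME, expecting rat frequency to drop by roughly a third, and then try flow in a short piece. If both work, I will suspect low shear before blaming my dissection.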